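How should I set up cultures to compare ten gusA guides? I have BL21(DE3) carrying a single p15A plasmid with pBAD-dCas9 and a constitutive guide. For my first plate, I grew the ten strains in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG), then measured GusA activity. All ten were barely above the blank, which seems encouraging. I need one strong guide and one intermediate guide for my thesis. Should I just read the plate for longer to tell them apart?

Repeat it with no arabinose. At 0.2%, arabinose itself keeps GusA low, probably through catabolite repression, so even a useless guide looks excellent. Longer reads or a sugar-matched control won't restore the lost induction. You probably don't need the inducer anyway, since a construct like yours can leak enough dCas9 for about 100-fold knockdown, even when the protein is faint on a Western.

Pilot a few promising guides alongside a no-guide strain, growing that control both with and without pNPG. Dilute overnights 1:50 into selective LB with 1 mM pNPG and no added sugar, and grow for three hours at 37°C. Wash away the yellow product, record OD600, and permeabilize with SDS and chloroform. Mix 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5. Read at 405 nm every minute at 37°C, and compare linear slopes divided by OD600.

You want pNPG to raise the control roughly 100-fold and good guides to undo most of that rise. If they do, run all ten that way. Only if all are weak should you try tiny arabinose doses that spare the control.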